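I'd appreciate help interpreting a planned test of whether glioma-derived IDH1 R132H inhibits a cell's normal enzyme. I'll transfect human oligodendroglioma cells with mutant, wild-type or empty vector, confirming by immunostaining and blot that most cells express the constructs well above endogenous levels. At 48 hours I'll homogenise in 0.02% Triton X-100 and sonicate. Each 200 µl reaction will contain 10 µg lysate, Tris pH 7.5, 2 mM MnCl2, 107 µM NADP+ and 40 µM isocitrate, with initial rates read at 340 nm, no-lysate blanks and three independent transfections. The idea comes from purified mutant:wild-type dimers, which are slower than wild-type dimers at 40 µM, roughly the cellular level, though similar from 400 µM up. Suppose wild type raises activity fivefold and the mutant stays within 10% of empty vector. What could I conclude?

A single substrate concentration could hide inhibition if it were high enough to overcome the defect. Yours is tenfold below the level where the purified dimers converge, and it is where they are known to differ. Inhibition confined to still lower concentrations would neither match the original idea nor matter much at cellular levels.

Substrate supply also looks adequate. Each reaction holds 8 nmol isocitrate and about 21 nmol NADP+, allowing an absorbance rise of about 0.25 per centimetre. At a rough endogenous activity of 10–30 nmol per minute per milligram, your lysate would use 0.1–0.3 nmol per minute, leaving a few minutes of near-linear signal. Wild-type lysate needs prompt reading, but its fivefold rise shows that the control is not at a ceiling. Mutant consumption of NADPH should be minor because little 2-oxoglutarate accumulates initially.

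The more relevant limit is how much activity the mutant can reach. Sonication releases mitochondrial IDH2, some cells are untransfected, and older IDH1 dimers may persist. As rough assumptions, let IDH1 supply half to three quarters of the signal, with 80% of cells transfected, 70% of their enzyme newly made, and 80% of that paired with mutant. Near-complete inhibition would then lower total activity by about 20–35%, which exceeds your 10% margin. Weak inhibition could be missed, as could stronger inhibition if IDH2 unexpectedly dominated, which an IDH1 knockdown would reveal.

You could conclude that R132H contributes little normal activity and does not appreciably suppress endogenous NADP-dependent isocitrate oxidation at roughly physiological substrate levels, despite overexpression. That argues against a strong dominant-negative effect in these cells, without excluding a modest one. It need not contradict the purified-dimer result, because a heterodimer with one working subunit is slower per dimer even when that normal subunit is uninhibited.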